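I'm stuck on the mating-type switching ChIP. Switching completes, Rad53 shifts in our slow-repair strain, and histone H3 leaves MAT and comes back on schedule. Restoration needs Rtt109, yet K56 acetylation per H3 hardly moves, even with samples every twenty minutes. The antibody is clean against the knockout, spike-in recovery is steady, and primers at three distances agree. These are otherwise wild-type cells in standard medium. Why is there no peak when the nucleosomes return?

Most likely the returning histones carry the mark, but sirtuins, probably Hst3 and Hst4, remove it before it accumulates. ChIP shows the balance of deposition and removal, so expect a flat ratio without an inhibitor, and judge assembly by your H3 recovery. Cells also finish repair at different times, so only a few would have freshly acetylated nucleosomes in any sample, and closer time points alone are unlikely to help. Checkpoint activation can lower Hst3, but don't count on that to preserve the mark after one repairable break, even with a Rad53 shift.

The next possibility is a high baseline. Cycling cells acquire K56ac throughout the genome in S phase, so new nucleosomes may look much like those they replaced. Plot K56ac and H3 separately as percent input at MAT and an uncut locus, and blot bulk K56ac across the time course. Signal well above the knockout that falls and returns with H3 points to this explanation, whereas signal near background throughout favors removal or no deposition.

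I'd test both in one experiment. Hold cells in nocodazole at 15 micrograms per ml, allowing time for the S-phase mark to fade, then split the culture and give half 25 mM nicotinamide, a sirtuin inhibitor, from about 30 minutes before inducing HO through the last sample. Sample every 10 to 20 minutes around the appearance of the switched product and H3 recovery. The mark can fade even with nicotinamide, so a late endpoint may miss it, and you'll need to find the timing for your strain. Plot K56ac per H3 relative to its pre-cut value for each locus separately, since nicotinamide can raise acetylation globally.

A peak with arrest alone implicates background, while a MAT-specific peak only with nicotinamide implicates removal, without identifying the enzyme. Measure cutting, repair and Rad53 phosphorylation in both halves, because nicotinamide also inhibits Sir2 and can expose the silent donors to HO. If that interferes, deplete Hst3 with a degron in an hst4 deletion. Avoid relying on the permanent double mutant, whose chromatin is almost fully acetylated already.

If neither gives a peak, check that the nicotinamide works by blotting bulk K56ac in cycling cells. If it does, Rtt109 may be acting indirectly, through histone supply, repair timing or its other targets, such as H3K9. Check whether K56R reproduces the restoration defect and K56Q bypasses the need for Rtt109, scoring H3 recovery relative to completed repair. An inducible tagged H3 would then show whether new histones arrive, regardless of how long they keep the mark.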